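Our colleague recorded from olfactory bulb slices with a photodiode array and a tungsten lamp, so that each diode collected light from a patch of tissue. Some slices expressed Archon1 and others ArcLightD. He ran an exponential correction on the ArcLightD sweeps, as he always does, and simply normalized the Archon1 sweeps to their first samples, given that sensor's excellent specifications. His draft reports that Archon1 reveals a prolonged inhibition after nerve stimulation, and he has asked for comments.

The inhibition is not yet supported, because the uncorrected recordings may be the ones that drift most. Archon1's specifications describe single cells under strong red laser light. Each diode, like a camera region, sums weakly excited indicator and tissue background. Under a lamp, Archon1 recordings can be dimmer than ArcLightD recordings and still lose more light, amounting to several percent in a few seconds. This would look just like prolonged inhibition. The ranking rests on little evidence and may vary with expression, so he should test it on the array.

For both sensors, he should collect sweeps without nerve stimulation at the same sites, intensity and duration. He should tabulate raw loss, 100 × (F_start − F_end) / F_start, beside resting brightness and absolute loss. Unlabeled slices viewed through each filter set will show whether autofluorescence could be responsible.

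Next, he should subtract each diode's unstimulated trace and divide by its resting fluorescence. The claim can stay only if the dip exceeds the residual in an independent unstimulated sweep treated identically.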